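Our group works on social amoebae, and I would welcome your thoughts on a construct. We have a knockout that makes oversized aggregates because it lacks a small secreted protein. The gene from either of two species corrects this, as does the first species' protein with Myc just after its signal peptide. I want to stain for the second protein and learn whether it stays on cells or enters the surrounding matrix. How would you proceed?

Most people would copy the Myc design, see a band and a plausible stain, and start collecting images. None of that shows that the fusion works. In a pair of small secreted fungal orthologs, the same tag in the same place spares one and inactivates the other, and an inactive fusion can still reach the normal compartment. For amoebae, assume that tolerance is unknown and total failure is possible.

Make the construct, but measure aggregate size first. Compare about three independent knockout lines carrying it with the untagged complement, empty-vector knockout and wild type, keeping signal peptide, regulatory sequences and background constant.

If aggregates stay large, compare secretion with that of the untagged protein. Work on expression if little reaches the medium. Otherwise, a different tag or position is the first thing to try.

Take forward the version that shrinks aggregates as the untagged gene does. Stain it beside untagged cells, and assign it to cells or matrix when fractionation blots with compartment markers put the native protein in the same place.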